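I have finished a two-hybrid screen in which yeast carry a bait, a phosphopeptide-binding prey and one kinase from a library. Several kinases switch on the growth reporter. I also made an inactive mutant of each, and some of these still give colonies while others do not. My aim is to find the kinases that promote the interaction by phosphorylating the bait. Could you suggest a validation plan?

Carry both groups forward. A kinase can tether bait to prey and phosphorylate the bait as well. When tethering alone triggers a sensitive reporter, the inactive mutant still gives colonies, so filtering on that result can lose real candidates.

1. Retest, removing only hits that fail to repeat or that grow without prey. Where the mutant supports growth, list phosphorylation as undetermined.
2. Test both kinase forms for prey binding by co-immunoprecipitation. Binding makes tethering plausible without excluding catalysis.
3. Run the deciding comparison in mammalian cells, expressing bait with active kinase, inactive kinase or empty vector at matched levels. Measure phosphoprotein stain per total protein in immunoprecipitated bait, and measure bait captured by immobilized prey relative to input.
4. Advance kinases whose active form exceeds both controls on both measures, beyond replicate scatter, regardless of the mutant's behavior in yeast. Call negatives "not detected", as the stain can miss single sites.
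5. Titrate both forms in a functional assay, starting with candidates that needed activity in yeast and do not bind the prey.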